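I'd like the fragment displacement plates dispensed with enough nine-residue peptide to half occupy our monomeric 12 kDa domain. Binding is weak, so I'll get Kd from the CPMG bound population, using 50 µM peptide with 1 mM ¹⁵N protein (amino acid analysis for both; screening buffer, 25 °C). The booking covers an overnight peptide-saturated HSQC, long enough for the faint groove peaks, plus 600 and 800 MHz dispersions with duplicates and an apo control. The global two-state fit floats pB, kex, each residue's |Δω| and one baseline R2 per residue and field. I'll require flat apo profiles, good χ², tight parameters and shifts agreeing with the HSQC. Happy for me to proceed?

With 50 µM peptide and 1 mM protein, pB cannot exceed 5%. A Kd of 100 µM gives about 4.5%, while 220 µM gives about 4.1%. A tenth's error in population can therefore double the inferred Kd, although sensitivity improves for weaker binding. Amino acid analysis limits concentration error, leaving the fit as the main concern.

Could concentrated protein associate with itself and produce dispersion? Flat apo profiles would largely exclude that contribution. Using screening buffer avoids a change of solution conditions, and two fields help separate population from shift difference, provided exchange is not too fast.

What does the peptide do besides shift resonances? The groove peaks are faint enough at saturation to need an overnight HSQC. Adding nine residues to a 12 kDa domain should barely slow its tumbling. Residual exchange with free protein or a dilute sample could contribute, but selectively faint groove peaks also suggest that the complex moves among bound conformations and relaxes much faster there.

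The model gives free and bound protein the same baseline R2. If the bound state relaxes faster, visits to it destroy magnetisation in a way that the pulses may not refocus. The fit can absorb that loss into the baseline and explain the remaining dispersion with a distorted pB and kex. An underestimated pB would inflate Kd, putting too much peptide in the plates and making weak fragments harder to detect.

Would your acceptance criteria notice? The apo sample contains no bound state, duplicates repeat the bias, and good χ² and tight parameters can accompany it. The shifts can also remain approximately right while the population is wrong.

I would not dispense from this fit. Use the booking for an HSQC titration at lower protein concentration, with pH-matched peptide stock, ending at your saturated sample. Fit well-resolved peaks in fast exchange with ligand depletion included, or use lineshapes if exchange is slower. Then dispense total peptide equal to that Kd plus half the plate's protein concentration.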